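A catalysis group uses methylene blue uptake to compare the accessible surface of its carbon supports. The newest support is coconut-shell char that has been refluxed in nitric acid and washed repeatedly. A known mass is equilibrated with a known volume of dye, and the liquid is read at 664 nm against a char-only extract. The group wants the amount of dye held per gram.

Begin with the mass balance. For volume V and mass m, uptake is q = V(C0 − Cf)/m, where C0 is the control concentration and Cf counts all dye still dissolved.

Obtaining Cf from Beer's law assumes that this dye absorbs like the standards. If it does, removal simply scales the spectrum:

sample(λ) − extract(λ) = (Cf/C0) × control(λ).

Now suppose the oxidized char sheds soluble fragments, as it can despite washing. They contribute their own absorbance, which the subtraction cancels. They also seem to bind some dyes, displacing the band redward by roughly 35 nm, which the subtraction leaves untouched. No single scale factor then fits, and the reading at the old peak probably makes Cf too small and q too large.

Whether this char and dye behave that way is uncertain, so test the equation. Scan all three liquids and compare normalized, corrected bands. Dilute the control to similar absorbance, since methylene blue's shape varies with concentration. Calculate q only if the bands coincide and dye added to the extract responds normally. Otherwise, report the spectral change and obtain q another validated way, such as extracting dye from the solid.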